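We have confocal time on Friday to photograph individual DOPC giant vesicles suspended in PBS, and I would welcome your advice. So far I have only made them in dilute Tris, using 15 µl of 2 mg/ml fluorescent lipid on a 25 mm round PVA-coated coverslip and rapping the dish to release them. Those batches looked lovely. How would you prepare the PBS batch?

PBS changes how the vesicles grow, so your loading and your harvest both need to change. At physiological salt they form packed domes attached to the PVA, and rapping the dish brings them off as dense clusters.

Your coverslip has an area of about 4.9 cm². To space the vesicles out, aim for 1.3 µg/cm² by diluting the stock to 1 mg/ml and distributing 6.4 µl uniformly. Vacuum dry for a minimum of two hours, then allow about an hour in 1 ml of PBS at room temperature.

To release them, hold a pipette tip just above the coating and gently cycle 200 µl of buffer. Do not rap the dish, and skip sonication, which makes vesicles smaller and introduces defects. Move them with a cut tip to a chamber given five minutes in 3 mg/ml beta-casein.

Rehearse before Friday, because this loading is supported only by qualitative imaging. The transferred sample should show lone, clean rings roughly 10–100 µm wide. If they are bunched, reduce the lipid again.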